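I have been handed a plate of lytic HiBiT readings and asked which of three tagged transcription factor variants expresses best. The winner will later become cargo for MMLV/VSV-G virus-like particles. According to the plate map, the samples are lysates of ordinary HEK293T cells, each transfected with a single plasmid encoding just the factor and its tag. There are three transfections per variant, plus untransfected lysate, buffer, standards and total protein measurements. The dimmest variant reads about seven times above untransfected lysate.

A hasty ranking could mistake a well with more cells for better expression, so I will use the total protein values. Is there also a problem with the blank, given how dim one variant is?

There would be if these were particle preparations. MMLV/VSV-G particles can light up the lytic assay without any HiBiT, and particle-free blanks miss that. I would then need matched untagged particles before believing a weak signal.

But each culture received only a plasmid for the tagged factor. Nothing supplied Gag-Pol or VSV-G, so these cells made no such particles. What we intend to do with the winner has no bearing on today's wells, and untransfected lysate is the right comparison.

I will subtract that blank at matching lysate input, check that the readings lie in the linear range, and convert them with the standard curve. Then I will divide by total protein and rank the variants by their means, showing the spread across transfections. The plate already has the controls I need.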